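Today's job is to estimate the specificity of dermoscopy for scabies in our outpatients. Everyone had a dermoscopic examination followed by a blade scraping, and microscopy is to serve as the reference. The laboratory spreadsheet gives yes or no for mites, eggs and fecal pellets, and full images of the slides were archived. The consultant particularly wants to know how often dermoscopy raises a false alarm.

The spreadsheet has no column for broken mites or empty shells. Blades and hatching both leave such remains, sometimes with nothing intact beside them. If our readers passed over them, some correct dermoscopy calls will be scored as false alarms.

My first step is to ask what the readers did with pieces. If they reliably logged them as mites or eggs, the columns will do. Otherwise I'll have all the images reread, blind to dermoscopy, by people who have studied reference photographs. They will score two extra items: mite parts (legs, mouthpart pieces or body pieces) and shell parts (joined halves, single halves, slivers or scraps). A second reader will review slivers and scraps.

Specificity is the number negative on both tests divided by the number negative on microscopy. I'll calculate it with the old reference, with all five items, and with all five but disregarding slivers and scraps.

The old reference might miss up to about a third of positive slides, but that size is poorly established, so only rereading can tell me ours. Scrapings can also miss an infestation entirely, so I'll call the remaining disagreements "unconfirmed".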